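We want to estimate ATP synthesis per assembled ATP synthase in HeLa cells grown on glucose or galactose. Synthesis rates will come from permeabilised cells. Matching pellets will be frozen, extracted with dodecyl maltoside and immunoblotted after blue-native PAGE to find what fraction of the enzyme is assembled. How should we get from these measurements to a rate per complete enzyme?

Begin with the denominator. Let V be the synthesis rate, T the total amount of F1-containing enzyme, and f the fraction present as free F1 in the cells. The desired rate is V/[T(1 − f)].

A blot reports what survives handling. If freezing and extraction split a fraction p of the intact enzyme, and the gel method splits a fraction g of the remainder, then, assuming equal detection, the observed free share s obeys:

1 − s = (1 − f)(1 − p)(1 − g).

Substituting s for f therefore understates assembly and inflates the rate whenever handling splits the enzyme. This matters here because some dodecyl maltoside extracts of frozen mammalian material show free F1 on blue-native gels, probably because Coomassie G-250 detaches it from Fo.

One lane cannot separate these terms. Running a single extract by two methods fixes f and p, leaving only g to differ. That gives the procedure.

1. Split each extract between blue-native and high-resolution clear-native PAGE, run in parallel.
2. Adopt the clear-native recipe whole. Leave out Coomassie, use mixed anionic and neutral detergents in the cathode buffer, and supplement the sample with one-tenth volume each of 50% glycerol and 0.1% Ponceau S.
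3. Apply equal protein, 5–10 µg, to 3–12% gradients with 3% stacking gels.
4. Detect ATP5A, since an Fo antibody cannot see free F1.
5. Compute s = F1/(F1 + holoenzyme) on each blot.

Dividing the two equations cancels the shared terms:

(1 − s_blue)/(1 − s_clear) = (1 − g_blue)/(1 − g_clear).

A ratio near one points to f or p as the source of the band, so examine freezing and extraction before assigning it to the cells. A ratio clearly below one points to a blue-native artefact, without identifying the ingredient. In that case, try clear-native first for the assembled fraction in both media, and estimate the rate as V/[T(1 − s_clear)].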